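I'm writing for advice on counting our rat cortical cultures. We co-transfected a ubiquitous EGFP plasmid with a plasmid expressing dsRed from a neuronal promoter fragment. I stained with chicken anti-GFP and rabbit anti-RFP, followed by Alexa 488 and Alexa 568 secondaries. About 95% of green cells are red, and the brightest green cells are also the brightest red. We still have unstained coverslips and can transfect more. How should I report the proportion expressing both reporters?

What catches my eye is that your red signal comes through a rabbit anti-RFP and rises with EGFP brightness. Shared plasmid uptake could explain that, but so could the antibody binding EGFP, which some rabbit anti-RFPs do. You could then reach 95% even if few cells made dsRed. Finding red-only cells would not help, as real dsRed cells stain that way regardless.

Start by transfecting one set of coverslips with EGFP alone and another with dsRed alone. Use your original fixation, both primaries, both secondaries and the same microscope settings. The EGFP set matters most, so make sure it spans the brightness of your experimental cells, and measure red across that whole range.

If those cells are red, drop the rabbit primary from a further coverslip. If the red goes away, that antibody is implicated, and you should try another and repeat both controls. If it stays, investigate the secondaries, spectral bleed-through and autofluorescence.

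Meanwhile, examine native dsRed on your spare coverslips without anti-RFP, bearing in mind that weak expressers may escape detection. Your current slides cannot provide this check, because Alexa 568 and dsRed emissions overlap. A far-red secondary would let you compare the two within a cell.

Once the stain is clean, set the cutoff so that EGFP-only cells are negative for red while dsRed-only cells still score. Recount and report that proportion with the control images.

You can also gauge the original error. With c as the fraction of EGFP-only cells called red under the old protocol, true co-expression is approximately (0.95 − c)/(1 − c), provided EGFP levels match and all dsRed cells were detected. If c is close to one, only restaining will give an answer.

Your antibody may well pass. Many are specific, and the evidence for this problem is too slight to say how often it occurs.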